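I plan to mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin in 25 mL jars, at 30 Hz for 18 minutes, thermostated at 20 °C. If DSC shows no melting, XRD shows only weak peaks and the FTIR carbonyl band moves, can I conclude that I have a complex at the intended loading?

Best answer: Ask whether a single fault could produce all three results. If so, agreement is weak evidence. In gene-targeted mice, blots and sequencing can both suggest clean replacement despite a duplication, because both examine only local structure.

Your methods likewise report the disappearance of the original solid, which either inclusion or degradation could cause. You risk crediting the powder with drug that it no longer contains.

This kind of milling can leave only about 60% of the lipoic acid, probably because cooling cannot eliminate heat and shear at impacts. Sonicate several fresh portions in 1:1 methanol and water, filter, and run HPLC at 215 nm alongside an unmilled mixture. If recovery is poor, check longer extraction and jar rinses, then consider spray-drying. Interpret the solid-state results only once you know the content.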